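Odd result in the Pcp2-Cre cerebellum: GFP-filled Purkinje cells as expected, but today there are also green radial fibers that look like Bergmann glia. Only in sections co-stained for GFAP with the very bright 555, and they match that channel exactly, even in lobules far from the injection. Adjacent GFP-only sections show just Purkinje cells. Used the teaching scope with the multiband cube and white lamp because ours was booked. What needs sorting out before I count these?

This is almost certainly bleed-through from the GFAP 555. A multiband cube with a white lamp excites both dyes together, so bright 555 emission can register as green, especially on a color camera. The exact match and clean GFP-only sections argue strongly against glial expression.

- Reimage with a single-band GFP cube (emission around 500 to 550 nm), or scan sequentially on a confocal. The fibers should vanish.
- If they persist, image an uninjected section stained only for GFAP at identical settings. Green fibers there call for a narrower emission window, more dilute antibody or a 647 secondary.

You can count the GFP-only sections now. Count the co-stained ones after reimaging, because Bergmann glial cell bodies sit in the Purkinje layer and could inflate automated counts.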